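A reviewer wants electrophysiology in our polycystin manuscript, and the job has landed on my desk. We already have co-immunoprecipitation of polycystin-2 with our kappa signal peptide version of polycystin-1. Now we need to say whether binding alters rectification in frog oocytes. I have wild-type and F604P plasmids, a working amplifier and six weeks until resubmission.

The standard shortcut is a three-day experiment with F604P, because it conducts readily. That could put the wrong conclusion in our reply. Our polycystin-1 construct makes F604P rectify more strongly and pass less inward current, but makes wild type rectify less and pass more.

So I need wild type, and what it needs most is time. I will inject 90 ng per oocyte and record on day 7, with and without polycystin-1. Flat traces from the channel alone on days 3–5 would be expected and are no reason to discard the dish.

I will measure at the end of 400 ms steps from −100 to +100 mV, holding at −50 mV in buffered 100 mM NaCl without added calcium. The signal must exceed that of week-old water-injected cells and fall with equal co-injection of dominant-negative D643K.

Only one laboratory stands behind this timing, so I will inject spares and pilot 30–120 ng first. Our reply must also say that overexpression cannot establish behaviour in cilia.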